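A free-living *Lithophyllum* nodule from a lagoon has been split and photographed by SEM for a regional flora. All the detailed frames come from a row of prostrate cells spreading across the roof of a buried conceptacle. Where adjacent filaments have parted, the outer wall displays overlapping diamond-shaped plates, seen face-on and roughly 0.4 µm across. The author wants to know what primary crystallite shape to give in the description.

An imaged outline results from the crystallite's form, the viewing angle and the tissue exposed. Tissue introduces error when frames come from perithallus or, usually, epithallus, whose irregular grains can disguise a rhomboid-bearing plant. Prostrate cells covering a conceptacle, however, are secondary hypothallus, so that source of error is absent. The face-on view removes the ambiguity of angle. It follows that the outline can be read directly, and the description should say "rhomboidal plates" and name the tissue. Because findings differ among laboratories, confirm that the outline repeats along the row.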